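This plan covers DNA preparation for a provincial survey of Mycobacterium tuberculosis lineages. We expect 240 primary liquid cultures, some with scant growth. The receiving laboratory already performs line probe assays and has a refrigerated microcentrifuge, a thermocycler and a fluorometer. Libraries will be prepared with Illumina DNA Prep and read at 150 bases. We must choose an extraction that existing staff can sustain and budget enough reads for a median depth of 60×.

We will pilot GenoLyse, the line probe lysis kit, followed by precipitation and bead purification. Excluding it because alkali denatures DNA would be a mistake. Although tagmentation requires double strands, this route can deliver mapping and depth comparable to CTAB with much less labour. Existing support is limited to a little work on pooled cultures, so we will first split individual cultures, including scant ones, between the two methods.

1. Staff will heat-inactivate cells by the validated local procedure, wash them in saline and treat them with DNase to reduce foreign DNA.
2. They will follow the kit instructions, with the 95°C incubation extended to ten minutes, and centrifuge at 21,000 × g for ten minutes.
3. To 190 µL of supernatant they will add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol.
4. Tubes will stand at −20°C for one hour before a ten-minute spin at 4°C. Pellets will be washed with 70% ethanol, dried and dissolved in 20 µL of water.
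5. Extracts will be cleaned with one volume of AMPure XP beads and screened by PCR for a mycobacterial target near 600 bp before library preparation.

We will record yield and A260/230 without using either to accept a method. Poor ratios often precede good sequence, whereas Xpert sample buffer can produce high yields that fail, so it will not be substituted. PCR can expose such incompatibility, but a positive result does not guarantee a library.

The ceiling on mean depth is reads × read length × mapped fraction ÷ 4.4 million. Three million reads at 80% mapping give about 82× before losses. We will budget that number, anticipating a median in the sixties, and revise it after the pilot.

Adoption will depend on library concentration, fragment size, mapped fraction and depth being acceptable beside CTAB, including for the scant cultures.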